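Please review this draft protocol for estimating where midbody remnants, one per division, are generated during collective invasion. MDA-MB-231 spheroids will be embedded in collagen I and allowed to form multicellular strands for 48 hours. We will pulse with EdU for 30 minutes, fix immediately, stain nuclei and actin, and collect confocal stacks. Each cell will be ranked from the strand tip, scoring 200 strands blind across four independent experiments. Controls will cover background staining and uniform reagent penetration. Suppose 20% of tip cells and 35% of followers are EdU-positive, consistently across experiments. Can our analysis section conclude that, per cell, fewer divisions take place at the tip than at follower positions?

Your controls address staining and penetration, and poor penetration would in any case tend to favor the exposed tips. Blind scoring and consistency across four experiments make the difference credible. Immediate fixation also means that cells barely move between labeling and scoring, so you would have good evidence that tip cells are less often in S phase.

Getting from there to divisions requires S phase to last equally long at both positions, and cells to divide where they replicated their DNA. The first is unmeasured: 20% labeling with a six-hour S phase gives the same throughput as 35% with a ten-and-a-half-hour one. The second is more doubtful still, because mitosis follows the end of S phase by several hours, and MDA-MB-231 cells exchange leader and follower positions on a timescale that can be comparable.

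Suppose cells tend to replicate as followers, move to the front in G2, when they are larger, and divide there, after which a daughter drops back or is overtaken. Tips would be rich in EdU-negative G2 cells and could host more divisions per cell than any follower position, while giving exactly your 20% and 35%. Results differ between labs on whether that bias exists, but if present it would repeat in every experiment, so additional strands would not expose it. A fixed mitotic marker would get closer, but would still depend on how long mitosis lasts at each position. Remnants add another delay, since they form at abscission, after the daughters have had further time to move.

Your analysis can therefore report a lower S-phase fraction at the tip, but concluding that fewer divisions occur there risks getting even the direction wrong. For that claim, make live imaging of strands the primary measurement, using nuclear and midbody markers. Count divisions per cell-hour spent at each rank, and record position at abscission to estimate where the remnants are generated.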